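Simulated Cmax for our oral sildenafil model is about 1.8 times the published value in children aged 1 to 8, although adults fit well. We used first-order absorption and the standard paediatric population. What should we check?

My first suspect is absorption that is too fast, because an adult tablet ka may not suit children dosed with food or a different formulation. Compare AUC and Tmax first. A correct AUC with an early peak points to absorption, whereas an AUC that is also about 1.8 times too high points to dose, bioavailability or clearance.

1. Match the study conditions before changing parameters. Check weight bands, actual body weights, single versus repeated dosing and whether the dose is expressed as base, since using the citrate mass inflates it 1.4-fold. Read simulated Cmax at the study's sampling times and use the same type of mean, because sparse sampling misses peaks.

2. If the peak is early, check feeding and formulation. In adults, a high-fat meal lowers Cmax by about 30% and delays it by about an hour. Try halving ka, or use a published paediatric estimate. Move to mechanistic absorption only if you need to describe dissolution or food effects.

3. If AUC is high too, inspect Fg, Fh and clearance by age. Sildenafil is cleared mainly by CYP3A4, with some CYP2C9, so make sure clearance is assigned to those enzymes. Compare the Salem and Upreti hepatic CYP3A4 profiles, as the latter gives higher activity at these ages. Enter the same gut curve in both runs, because Simcyp v20 by default pairs Salem with a maturing gut and Upreti with no gut ontogeny (check this in other versions). If your model has substantial gut extraction, too little gut activity will inflate exposure, so test maturing, flat and Upreti-shaped gut curves separately. Which is right is uncertain, so check each against the observed AUC and Cmax. Check for bosentan use as well, which roughly halves sildenafil exposure.

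4. If AUC and Tmax are right but the half-life is too short, look at distribution. Adult Vss is about 105 L, or 1.5 L/kg. Check how it scales and whether protein binding is plausible, since sildenafil is about 96% bound.

Split the results into ages 1 to 3 and 4 to 8 if the data allow, as an error that shrinks with age favours a scaling problem. If nothing explains it, fit only the best-supported parameter, report it as empirical and test it against a second paediatric dataset.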